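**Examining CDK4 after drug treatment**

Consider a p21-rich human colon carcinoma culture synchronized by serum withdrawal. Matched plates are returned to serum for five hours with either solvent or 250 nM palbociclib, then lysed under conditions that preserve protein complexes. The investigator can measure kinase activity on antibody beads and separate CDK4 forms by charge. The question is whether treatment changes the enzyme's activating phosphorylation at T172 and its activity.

The answer depends on the antibody used to collect the enzyme. At an effective dose, expect both measurements to decline in p21 immunoprecipitates and to be maintained in cyclin D1 or D3 immunoprecipitates.

This is counterintuitive, because most cyclin D-CDK4 in such cells is bound to p21, and CDK4 promotes activation of these complexes by phosphorylating p21 at S130. Blocking that feedback might seem certain to reduce the cyclin-associated signal. Treatment, however, appears to alter the population being sampled, leaving phosphorylated, active CDK4 without p21. Cyclin antibodies recover this kinase, and it can work again once the inhibitor is washed away. Neither precipitate is therefore a proxy for the other.

Begin by confirming with a DNA-labeling time course that the harvest falls in G1. Set the dose using the ratio of T826-phosphorylated to total pRb in whole lysate. Next, use portions of each lysate for cyclin D1, cyclin D3 and p21 precipitations, measuring activity and the amounts of CDK4, cyclin and p21 in all three. Resolve CDK4 in two dimensions and calculate the following quantities.

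Phosphorylated fraction = most acidic CDK4 form / total CDK4

Normalized activity = kinase signal / recovered CDK4

Present recovery alongside them, as normalization obscures redistribution. Reduced cellular phospho-pRb with maintained cyclin-associated activity does not call for more drug. Reduced p21-associated activation is corroborating evidence only, since inhibition of CDK2 or CDK7 shares this effect.

Two controls complete the experiment. Roscovitine, present throughout stimulation of p21-expressing cells, demonstrates that a loss of cyclin-bound T172 phosphorylation is detectable. Precipitating cyclin D1 after p21 depletion tests whether the active kinase is really p21-free.

The supporting evidence consists of qualitative blots from one line, and weakened p21 binding by drug-bound CDK4 remains a hypothesis. Repeat the comparisons for other inhibitors, longer exposures, p21-poor cells or overexpressed complexes. The pattern does not extend to CDK7 inhibition or sustained CDK2 inhibition.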